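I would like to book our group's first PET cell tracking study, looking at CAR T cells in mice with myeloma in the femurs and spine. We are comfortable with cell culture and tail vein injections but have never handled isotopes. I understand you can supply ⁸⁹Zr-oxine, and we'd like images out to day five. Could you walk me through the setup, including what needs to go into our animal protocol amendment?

Start with the radiation safety officer and the animal amendment, since approvals can take a couple of months. For a first study, arrange for trained facility staff to handle the labeling and injections with you.

1. Arrange isotope authorization, training, dosimeters, shielded workspace and approval to bring transduced human cells into the facility.
2. In the amendment, list the isotope, maximum activity, cell dose, route, injection volume, deferoxamine injections (step 5), repeated isoflurane anesthesia, CT dose and animal numbers. Include transport, radioactive housing, monitoring, tissue collection and humane endpoints, especially hindlimb paralysis. Waste and carcasses need about 33 days of storage, or ten half-lives, followed by a survey.
3. Rehearse without activity, then do a labeling trial checking viability, retention and tumor killing against unlabeled cells, with and without deferoxamine.
4. Label in protein-free PBS for 15 to 30 minutes and wash three times. Expect roughly 30 to 50% uptake, and aim for 10 to 20 kBq retained per million cells.
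5. Released zirconium binds bone and can mimic homing to your lesions, so give deferoxamine to get it excreted. Use 50 mg/kg intramuscularly, alternating legs, 30 minutes before the cells and three times daily until the last scan. Pilot the five-day course, checking kidney function, since myeloma can impair it. Iron depletion could also affect the tumor or T cells.
6. Inject about five million cells in 100 to 150 µL, measuring the syringe before and after.
7. Scan at about 4, 24, 72 and 120 hours, allowing 30 minutes each.

Use four or five mice per group, including untransduced T cell and tumor-free controls, since some bone background remains. Add a CAR T group without deferoxamine to estimate the background removed and check tumor response. Finish by counting marrow and bone separately and confirming CAR T cells by flow, since PET cannot show expansion.

When booking, give us your tumor inoculation date so isotope delivery matches confirmed engraftment.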